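A malaria geneticist would naturally assume that if a drug releases an artificial gene activator from DNA and the reporter dims, the activating domain was working. But the DNA-binding partner, TetR, can drive the reporter alone, for unknown reasons. The drug removes both, so the proper baseline is TetR by itself.

I also read about staining marrow cultures. Mast cells hold on to antibodies indiscriminately, probably through their granules, and a control without those antibodies makes this look like recognition. Irrelevant antibodies expose it. Both faulty controls discard a whole object to test one of its features.

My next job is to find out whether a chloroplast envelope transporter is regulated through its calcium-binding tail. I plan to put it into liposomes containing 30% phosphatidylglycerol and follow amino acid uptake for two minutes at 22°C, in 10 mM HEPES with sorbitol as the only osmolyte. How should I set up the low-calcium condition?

Plain chelation would also discard too much, handing the tail credit for everything calcium does. The ion's charge is my TetR, or my sticky antibody, because it also balances anionic headgroups. With a mitochondrial carrier at low salt, losing that charge can silence transport, apparently by destabilising the liposomes. My protein and lipid differ, so I can only suspect the same false activation, but sorbitol supplies no ions.

I'll borrow the remedy from that carrier: 5 mM EGTA and about 1.5 mM free magnesium, matched in the calcium condition, with magnesium present from reconstitution onwards. I'll also make a tailless construct. If it is inactive without calcium, I'll raise magnesium in both conditions until its uptake plateaus. A response that depends on the tail should persist in the full protein and be missing from the tailless one.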